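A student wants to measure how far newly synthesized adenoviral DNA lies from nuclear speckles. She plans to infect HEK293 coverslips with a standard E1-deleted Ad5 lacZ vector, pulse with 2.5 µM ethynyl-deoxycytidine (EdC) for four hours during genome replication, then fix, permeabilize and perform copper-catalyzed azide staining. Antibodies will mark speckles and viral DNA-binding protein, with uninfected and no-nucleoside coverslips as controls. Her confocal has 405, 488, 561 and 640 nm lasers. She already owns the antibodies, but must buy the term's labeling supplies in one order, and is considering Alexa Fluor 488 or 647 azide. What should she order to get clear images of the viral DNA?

The E1 deletion should not prevent genome replication, because HEK293 cells supply the missing functions. Host DNA synthesis could contribute signal, but DNA-binding protein staining will identify viral compartments. Either dye suits the microscope, and 488 offers somewhat better resolution for distance measurements.

The more consequential question is whether the nucleoside reaches DNA. EdC looks interchangeable with ethynyl-deoxyuridine (EdU), but in human cells much of its labeling depends on deamination, with the label ultimately incorporated as EdU. A dose that works in one line can therefore fail in another with different pyrimidine metabolism. HEK293 cells express little cytidine deaminase. Phosphorylation followed by dCMP deamination offers another route, but may not supply enough during four hours at 2.5 µM. Adenovirus brings no nucleoside kinase of its own, and lacZ does nothing to help.

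Her controls would not readily explain such a failure. Uninfected cells share the same metabolism, so they could look as blank as the no-nucleoside coverslips, inviting the mistaken diagnosis of bad click reagents. Changing fluorophore would not repair poor incorporation. EdU avoids deamination altogether by entering through host thymidine kinase, and it can label adenoviral DNA. Its toxicity over longer periods matters little when cells are fixed immediately after the pulse.

Weak EdC labeling is a substantial risk here, though not a certainty, and a single order favors the more dependable substrate. She should buy EdU in place of EdC, together with Alexa Fluor 488 azide and the copper click reagents, placing the antibodies in the 561 and 640 channels. An initial coverslip at about 10 µM EdU should confirm signal in or around the viral compartments before she runs the full series.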